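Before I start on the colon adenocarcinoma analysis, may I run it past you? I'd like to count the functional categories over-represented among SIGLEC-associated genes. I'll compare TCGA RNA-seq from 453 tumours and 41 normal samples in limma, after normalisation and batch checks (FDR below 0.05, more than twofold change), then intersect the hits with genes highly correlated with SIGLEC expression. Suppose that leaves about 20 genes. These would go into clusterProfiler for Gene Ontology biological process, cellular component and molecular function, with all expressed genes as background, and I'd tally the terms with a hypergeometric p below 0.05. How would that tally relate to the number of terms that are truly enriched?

Your tally will probably overstate the number of truly enriched terms, possibly by a lot. The FDR control in limma applies to the genes and doesn't carry over to the Gene Ontology tests, where you would be using raw p values.

Let me see whether that is big enough to matter. Twenty genes will typically touch several hundred to a thousand or so terms across the three ontologies. With roughly 15,000 background genes, a term containing 20 genes has about a 20 × 20 / 15,000, or 2.7%, chance of receiving at least one hit. So a single gene landing in that term passes your threshold, as it would for any term smaller than about 38 genes. There are thousands of such small terms, and even a random list could plausibly return dozens or more.

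Your list may well contain real immune or myeloid enrichment, given the SIGLEC correlation, but those terms will be mixed with chance hits. Parent and child terms also share genes, so one biological signal can be counted repeatedly. With only 20 genes you will miss some real enrichment too, so the tally isn't a strict upper bound.

I'd count terms with a Benjamini–Hochberg adjusted p below 0.05, using the p.adjust column, then collapse redundant ones with simplify(). Report the genes supporting each, and treat anything resting on one or two genes as tentative.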